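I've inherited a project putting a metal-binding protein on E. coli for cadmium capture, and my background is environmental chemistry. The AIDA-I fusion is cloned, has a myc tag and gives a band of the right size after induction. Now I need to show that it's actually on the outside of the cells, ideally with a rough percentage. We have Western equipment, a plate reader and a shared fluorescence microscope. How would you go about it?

I'd stain intact cells with anti-myc to show surface location, then use proteinase K shaving for the percentage. Neither reagent crosses an intact outer membrane. Use fresh cells induced for 2 to 3 hours, with empty vector alongside.

- For microscopy, block unfixed cells in PBS with 1% BSA. Add anti-myc at about 1:200 for an hour on ice, wash, add fluorescent secondary for 30 minutes and wash again. Look for bright outlines, using propidium iodide to exclude damaged cells.
- For shaving, incubate cells at an OD600 of 1 in PBS with and without 100 µg/mL proteinase K for 30 minutes at 37 °C. Stop with 5 mM fresh PMSF, wash, boil immediately in sample buffer and blot for myc.
- As controls, probe those same samples for a soluble periplasmic protein such as SurA, and digest a lysed sample, where both proteins should disappear. The fusion can make cells leaky, which the common control OmpA can miss.

If SurA survives, the fraction of the full-length band lost estimates the fraction of fusion exposed. If SurA falls too, only loss clearly beyond SurA's counts, so induce more gently before quoting a percentage. Read the bands against twofold dilutions of the untreated sample, like a calibration curve, and average three cultures. Counting about 200 cells under the microscope gives you a separate figure, the percentage of cells displaying.

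If staining is too faint, try a whole-cell ELISA on the plate reader. Check your strain too, because OmpT can clip off the displayed protein, and BL21 lacks it.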